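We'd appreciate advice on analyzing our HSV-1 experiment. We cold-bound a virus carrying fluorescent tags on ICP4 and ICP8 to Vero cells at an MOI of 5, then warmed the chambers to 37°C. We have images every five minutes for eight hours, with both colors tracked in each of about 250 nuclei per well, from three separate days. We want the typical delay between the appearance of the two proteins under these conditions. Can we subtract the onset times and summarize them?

Yes, that is the right analysis, and your infection conditions can stay as they are.

The setup you describe causes trouble when a whole well is harvested and treated as a single stage. Cold binding aligns attachment, but expression still starts hours apart in different cells, apparently owing largely to events within the nucleus. Pooled measurements then smear transitions, and a shift to 39°C with an MOI around 20 helps to sharpen them.

You have both colors tracked in each nucleus, so nothing is pooled before the delay is measured. If a cell starts its whole program an hour late, that hour appears in both onset times and cancels on subtraction. Changing the heat or dose would only change the conditions you set out to describe.

I would proceed in this order.

1. Inspect the tracks for swapped identities, divisions and loss of focus, using the same exclusion rules for every well.
2. Subtract the local background in each channel, and correct any bleed-through using single-color controls.
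3. Estimate each nucleus's baseline from the frames before its signal rises. Fit a quadratic to the early rise and use the intersection with baseline as the onset, separately for each color.
4. Calculate the delay as ICP8 onset minus ICP4 onset for every nucleus.
5. Record nuclei whose tracks end after ICP4 appears but before ICP8 does. If they are common, treat their delays as censored, since dropping them would favor fast cells.
6. Find the median and interquartile range of the delays for each day, and use the three days as your independent replicates.

Report the result as the interval between detectable appearances of the two tagged proteins at 37°C and an MOI of 5. Brightness and maturation time differ between fluorophores, so name the tags and give the frame interval. The movies you already have are suitable for this.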